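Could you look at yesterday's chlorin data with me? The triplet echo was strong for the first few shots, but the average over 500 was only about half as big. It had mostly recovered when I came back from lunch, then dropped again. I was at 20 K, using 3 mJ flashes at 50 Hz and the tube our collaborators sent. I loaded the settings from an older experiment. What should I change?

Drop to 10 Hz and about 1 mJ first. The recovery argues against bleaching and leaves two likely causes:

- You may be heating the sample, since 150 mW is a lot at 20 K, even if the sensor reads steady. Suspect this if the echo fades over seconds and T2 shortens.
- Long-lived triplet sublevels may not empty within 20 ms, reducing the polarisation. Suspect this if the drop takes just a few flashes and an echo survives immediately before the next one.

Run a flash-delay scan at 2 to 5 Hz, then space the flashes by at least five times the slowest decay. Raise the energy only while the 500-shot average matches the first shots. If it still sags, lower the rate further and increase the helium flow.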